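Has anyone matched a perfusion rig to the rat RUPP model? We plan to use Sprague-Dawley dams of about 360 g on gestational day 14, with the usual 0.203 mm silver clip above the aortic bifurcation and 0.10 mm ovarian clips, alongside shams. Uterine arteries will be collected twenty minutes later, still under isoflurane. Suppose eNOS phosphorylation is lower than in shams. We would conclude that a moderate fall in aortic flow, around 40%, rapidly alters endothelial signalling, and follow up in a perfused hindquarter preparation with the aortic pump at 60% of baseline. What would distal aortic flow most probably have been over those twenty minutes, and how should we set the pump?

I can't point to a matched rig, but we can check whether that clip is likely to pass 60% of baseline flow. The familiar 40% reduction is generally quoted for uterine perfusion pressure in the established model. It need not describe aortic flow minutes after clipping, before collaterals have enlarged.

The lower aorta in a 360 g rat is roughly 1.5 mm across, with a wall approaching 0.1 mm thick. The 0.203 mm gap has to hold two such walls. Allowing for some compression, that leaves a slit perhaps 0 to 0.05 mm high and 2 mm wide. Slit flow scales with the cube of height. With a clip 1.5 mm long and a generous 75 mmHg across it, I get about 2.5 mL/min at 0.05 mm and 0.5 mL/min at 0.03 mm, against a baseline on the order of 10 to 20 mL/min.

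Could anything restore flow within twenty minutes? Downstream dilation helps little when the clip supplies most of the resistance, and isoflurane tends to lower the driving pressure. Existing collaterals will feed some tissue, which helps explain why the animals tolerate the procedure, but the ovarian route is also clipped and remodelling takes days. Wall thickness and clip seating are the real uncertainties, and the slit would need to be near 0.1 mm to support your figure.

I therefore expect distal aortic flow to have been close to zero, probably below a fifth of baseline, and am fairly confident it was well under 60%. Lower eNOS phosphorylation would then reflect abrupt, severe loss of flow, possibly with ischaemia. Before fixing the pump, record flow just below the clip with a transit-time probe in a few identically prepared dams, and reproduce that twenty-minute trace. For planning, assume about 10% of baseline, remembering that an isolated preparation may lack the collateral supply.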